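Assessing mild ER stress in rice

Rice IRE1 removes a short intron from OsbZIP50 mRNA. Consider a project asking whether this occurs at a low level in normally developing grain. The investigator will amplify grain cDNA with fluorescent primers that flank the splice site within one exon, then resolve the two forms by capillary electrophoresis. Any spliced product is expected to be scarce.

A small peak is insufficient evidence. In the equivalent Arabidopsis bZIP60 assay, even genomic DNA yields a faint peak of spliced size. Whether rice does so is not established, but the controls cost little. Amplify replicates of fresh rice genomic DNA, matched for unspliced template, and a no-template reaction in the same PCR and capillary run as the grain samples. Clean up and repeat if the no-template reaction has the peak. Score grain as positive only when its signal clearly exceeds the genomic DNA background, for example by three standard deviations.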